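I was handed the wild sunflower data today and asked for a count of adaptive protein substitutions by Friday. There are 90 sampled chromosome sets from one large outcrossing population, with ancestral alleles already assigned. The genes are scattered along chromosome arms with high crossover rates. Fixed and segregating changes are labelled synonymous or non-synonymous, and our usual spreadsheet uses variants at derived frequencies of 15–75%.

Does dropping variants above 75% matter here? It would in a non-recombining region, where sweeps fix weakly deleterious passengers and the high-frequency variants are needed to avoid counting them as adaptive. But these genes recombine freely, so beneficial alleles separate from harmful neighbours, and I have no such reason to widen the window.

I will keep 15–75% and calculate a = kA − kS × PA/(PS + 1), using non-synonymous (A) and synonymous (S) counts of fixed differences (k) and retained polymorphisms (P). The spreadsheet can stay as it is.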